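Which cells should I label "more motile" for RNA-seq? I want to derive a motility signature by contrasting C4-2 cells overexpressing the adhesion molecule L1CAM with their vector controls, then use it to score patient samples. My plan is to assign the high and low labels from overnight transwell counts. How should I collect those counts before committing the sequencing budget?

Transwell rankings can flip with the protocol when adhesion differs. L1CAM-overexpressing C4-2 cells trail controls in dense, longer assays but lead in sparse, shorter ones, so your protocol could set your signature's sign.

Run 2 × 10⁵ cells per 24-well insert (8 µm pores) for 16 hours alongside 2 × 10⁴ for a shorter time, piloted so both lines are countable. Calculate each test-to-control ratio using that protocol's own controls. If they disagree, report both, label the samples by L1CAM status, and track single cells before assigning motility labels.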